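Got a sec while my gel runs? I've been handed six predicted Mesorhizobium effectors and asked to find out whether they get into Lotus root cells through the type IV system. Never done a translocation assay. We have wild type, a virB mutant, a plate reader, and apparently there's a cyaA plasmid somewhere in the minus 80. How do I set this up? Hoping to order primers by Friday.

Fuse CyaA to each candidate and measure root cAMP by ELISA. CyaA needs host calmodulin, so cAMP reports delivery. I'd make both orientations, twelve constructs in all. The type IV signal is usually C-terminal, which favours CyaA at the N terminus, but some substrates are delivered well only the other way round, and you can't reliably predict which.

Before Friday, sequence that plasmid to see which orientation it gives. You need roughly the first 400 codons of cyaA, a promoter active in Mesorhizobium, and a broad-host-range backbone, all kept the same for both versions. Design primers to add each gene in frame, keeping its stop codon for CyaA-candidate and dropping it for candidate-CyaA, so each fusion has a stop only at its end. Include a known substrate, such as Msi059 or Msi061 from R7A, with CyaA at its N terminus, and order the ELISA kit and an anti-CyaA antibody.

Conjugate everything, including CyaA alone, into both strains and check expression by western. Pilot the positive control first, as timing is the main uncertainty. Inoculate week-old seedlings at an OD600 of about 0.1 and sample at one, two, four and seven days, pooling ten roots for each of three replicates. Rinse, freeze, grind, extract in 0.1 M HCl and normalise to fresh weight. Freeze quickly, because lysed bacteria can meet plant calmodulin and make cAMP.

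A hit raises cAMP well above both CyaA alone and the same fusion in virB. One positive orientation is enough, but a negative is inconclusive until you've tested the other. If the pilot is weak, use the kit's acetylation protocol or try young nodules. The fallback is Cre fusions on an Arabidopsis reporter line, though that won't demonstrate delivery into Lotus.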